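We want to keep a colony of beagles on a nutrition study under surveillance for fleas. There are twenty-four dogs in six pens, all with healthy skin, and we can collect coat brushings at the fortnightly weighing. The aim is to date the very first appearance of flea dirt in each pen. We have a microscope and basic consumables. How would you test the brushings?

Best answer. Dating an onset means detecting something when there is least of it. A method that depends on spotting individual pieces tends to register it late, probably because the first few disappear among unrelated debris.

For you, those pieces are the earliest flea droppings. If you relied on slides, a pen could be logged as clear until dirt had built up, and your dates would run late.

In dog brushings, wet paper reveals light contamination more often than microscopy, so use both on every visit, even when samples look clean. Divide the dry debris equally. Add three drops of water to one share on white blotting paper, allow ten minutes to dry, tap it off and look for reddish halos. Scan the second share in liquid paraffin at ×40. Date each pen from the first positive by either route.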